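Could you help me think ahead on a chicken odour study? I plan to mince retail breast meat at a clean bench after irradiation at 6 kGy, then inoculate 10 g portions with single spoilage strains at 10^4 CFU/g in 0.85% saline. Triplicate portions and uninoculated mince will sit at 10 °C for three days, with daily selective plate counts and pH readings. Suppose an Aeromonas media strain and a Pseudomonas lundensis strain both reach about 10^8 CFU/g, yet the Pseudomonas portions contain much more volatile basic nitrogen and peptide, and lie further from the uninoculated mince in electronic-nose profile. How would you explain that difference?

Let's start with what we measure. Volatile basic nitrogen responds to ammonia and amines, the peptide assay to soluble protein fragments, and the electronic nose to the overall headspace mixture.

What else could produce these signals? Muscle enzymes release peptides, and irradiation creates sulphur volatiles and aldehydes. Both also affect our uninoculated mince, so neither readily explains a gap between strains. Irradiation survivors or mincing contaminants could escape our selective plates, but they would need to approach the inoculated populations to matter. After 6 kGy and clean handling that is unlikely, and a nonselective count of the control would check it.

Could timing mislead us? If Pseudomonas reached 10^8 CFU/g a day earlier, it would have had longer to accumulate products. That could contribute, and our daily counts will show it. If the strains had equal activity and similar growth curves, we would expect similar chemistry in both.

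So our likeliest explanation is that this P. lundensis strain has greater spoilage activity in chicken at 10 °C. Its secreted proteases release peptides, and as the meat's scarce glucose runs out, it degrades amino acids to ammonia and other volatiles, shifting the nose profile. We would also expect a higher pH. The Aeromonas strain reaches similar numbers while doing less of this, although confirming a worse smell would take a sensory panel.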